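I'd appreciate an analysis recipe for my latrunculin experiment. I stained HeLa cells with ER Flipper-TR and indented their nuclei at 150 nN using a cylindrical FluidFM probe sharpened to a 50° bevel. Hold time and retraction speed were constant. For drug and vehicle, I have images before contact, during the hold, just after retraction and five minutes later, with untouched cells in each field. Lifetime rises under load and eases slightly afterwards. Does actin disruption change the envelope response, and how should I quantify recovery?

A straightforward comparison of drug and vehicle will work. Trouble arises in these experiments with pyramidal probes, whose withdrawal after deep indentation appears to add stress and raises lifetime further. Pyramids also load the ER more widely and can hide cytoskeletal drug effects. You used a sharpened cylinder, which acts more locally and avoids that rise, so proceed as usual.

1. Outline the nuclear envelope, ER and contact site separately. A cylinder concentrates tension where it touches, and pooling the regions would blur your envelope measurement.

2. Fit the decays by two-exponential reconvolution. Fix the short component within each image and carry the long component forward.

3. For each cell and region, subtract baseline from indented lifetime. Use the same time in the hold throughout.

4. Compare this loading response between latrunculin and vehicle, and give the difference with a confidence interval that accounts for cells sharing a dish. Show the absolute baseline and indented lifetimes too, since the drug could shift the resting value.

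5. Subtract the last lifetime in contact from the first after retraction, then do the same for the five-minute image. Negative values can be read as recovery in the ordinary way. A level first image is also normal for a cylinder.

6. Check these changes against untouched cells over the same intervals, so that drift is not counted as a response.

7. Report what remains at five minutes as that lifetime minus baseline, and compare it between treatments. Two images after retraction show how far recovery has progressed, but they are too few for a reliable time constant.

If the treated envelopes respond more strongly, that is consistent with greater tension under load when actin is disrupted. State the result as a lifetime change first, because the dye senses lipid packing and cannot prove a mechanical cause alone.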